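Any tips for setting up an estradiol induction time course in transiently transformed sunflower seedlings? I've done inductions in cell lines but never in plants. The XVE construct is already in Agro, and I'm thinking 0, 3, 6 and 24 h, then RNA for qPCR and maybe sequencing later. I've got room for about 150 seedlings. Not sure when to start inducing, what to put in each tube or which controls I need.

I'd start inducing about 48 hours after inoculation, when XVE has had time to accumulate, so that you finish near the usual peak of transient expression. The big difference from cell lines is that only patches of cells will be transformed, so pool seedlings and harvest just the tissue that expresses, usually the cotyledons.

Spend 30 seedlings on a pilot first. Use an intron-GUS or fluorescent reporter to locate expression, and check your transcript after 6 hours of induction on days two and three.

Use 20 µM β-estradiol, freshly diluted from a 20 mM DMSO stock, with 0.01% Silwet L-77. Submerge the seedlings for a few minutes and keep them humid afterwards. If induction is weak, try a brief vacuum or 50 µM.

For each tube, pool matching pieces from three seedlings, up to 100 mg in total, then blot and freeze in liquid nitrogen. Four tubes per group uses the remaining 120 seedlings:

- Your construct at time zero takes 12.
- Your construct with estradiol at 3, 6 and 24 hours takes 36.
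- Your construct with a mock treatment (0.1% DMSO plus Silwet) at those times takes 36. This covers handling, time of day and the ongoing infection.
- Empty XVE or XVE-GFP with estradiol at those times takes 36. This reveals effects of the hormone and activated XVE themselves.

Randomise seedlings across groups, and keep mocks in separate closed boxes, because a little stray estradiol can induce them.

DNase-treat the RNA and run no-RT controls, since Agrobacterium carries plenty of your construct's DNA. Use two stable reference genes, and measure XVE transcript to compare transformation between pools. Expect your transgene to rise by 3 to 6 hours, with downstream changes looking smaller because untransformed cells dilute them.

Keep half of each RNA at -80 °C, and sequence only once qPCR confirms induction, using poly(A) selection to exclude most bacterial RNA.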